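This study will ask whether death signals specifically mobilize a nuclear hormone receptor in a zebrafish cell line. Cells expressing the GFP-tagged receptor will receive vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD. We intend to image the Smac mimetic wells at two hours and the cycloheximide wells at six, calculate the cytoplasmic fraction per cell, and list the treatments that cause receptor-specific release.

Only one nuclear protein is being imaged, although the endpoint is specificity. In cultured mammalian cells, a receptor can exit with or without its paralog depending on the setting, which is reason to check in fish cells. We will therefore add an identically tagged paralog in the same line, confirm that it is nuclear at rest, and image both proteins in every arm on one shared schedule before rupture. Each will be compared with its time-matched vehicle. A treatment will make the list only if the receptor shifts while the paralog remains nuclear.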